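A combined measurement understates a change in one component whenever the others stay put or move against it. A crawling worm, for instance, bends both to undulate and to turn. A stimulus can strengthen one motion while the other weakens, leaving overall bending nearly constant. The shift appears once the motions are measured apart.

Estimates of human error correction have a similar weakness. A session includes an initial learning phase and a stable phase, and the large early errors depress a rate calculated from both. Isolating the stable trials removes that distortion.

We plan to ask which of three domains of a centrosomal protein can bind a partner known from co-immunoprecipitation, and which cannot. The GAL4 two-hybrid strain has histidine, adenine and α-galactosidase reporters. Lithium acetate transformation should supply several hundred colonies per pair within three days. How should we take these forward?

Those colonies are components too, and need no more agree than the worm's motions or the session's phases. Mixed together, silent ones would dilute active ones. In this assay, a genuine pair can activate reporters in just 5–20% of colonies, possibly because binding is weak or needs a particular modification. A binding domain could thus be dismissed as marginal. Separation alone is insufficient here, because a small sample may contain no responder. At 5%, it takes 59 colonies to be 95% sure of catching one.

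1. Pick 50–100 separate colonies for each pair and both empty-vector controls, testing full-length protein first. Take 100 when a negative matters.
2. Patch each lightly onto gridded reporter and plasmid-selection plates.
3. Read all plates together after three to five days, reporting blue, growing patches over viable colonies.
4. Compare with controls by Fisher's exact test, and repeat from an independent transformation.
5. Confirm rare positives by pull-down. Report zero among n colonies as "not detected", with an upper bound of roughly 3/n.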